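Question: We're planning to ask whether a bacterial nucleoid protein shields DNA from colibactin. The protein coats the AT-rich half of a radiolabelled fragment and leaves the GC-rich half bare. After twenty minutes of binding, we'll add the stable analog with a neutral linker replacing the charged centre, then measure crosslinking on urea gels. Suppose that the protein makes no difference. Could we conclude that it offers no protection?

Best answer: Your inference requires a substitute to go where the original goes, after losing a piece that helps choose the destination.

Such a piece may work twice, strengthening binding at the usual site and barring entry elsewhere. Without it, the usual site weakens while others open, and their order can swap.

Colibactin's cationic centre probably acts this way, suiting the AT-rich groove and colliding with guanine amino groups. The analog could therefore be crosslinking mainly your bare half. A protein that protected its own half perfectly would then seem useless.

So no, you couldn't. Removing the recognition group can invert the preference, and on short duplexes this analog reacts strongly at GC-centred sites but hardly at the native one. That rests on one preparation, assayed at a different pH from colibactin, so establish what happens in your buffer.

Without protein, run both agents on matched single-site duplexes with single and double GC substitutions. For natural colibactin, use producing bacteria and an isogenic nonproducer control. Rank sites within each agent below saturation, and map the reacting bases by heat depurination, piperidine cleavage and a sequencing gel. Use the analog for the protection experiment only if rankings and positions agree, including at sites colibactin rejects. Otherwise, ask your question with the natural product.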